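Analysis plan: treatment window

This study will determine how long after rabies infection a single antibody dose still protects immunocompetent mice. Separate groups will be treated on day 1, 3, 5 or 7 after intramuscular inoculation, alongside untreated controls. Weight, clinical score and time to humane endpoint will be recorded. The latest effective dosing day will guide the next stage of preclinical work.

The primary outcome will be survival at day 100, estimated with a confidence interval for each dosing day. In some lyssavirus infections, a single dose can defer death until weeks after controls succumb, so earlier scoring could make the window appear too wide. Because published findings are inconsistent between laboratories, we will check our regimen by also tabulating survival at the last control death and reporting the difference.

Weighing and scoring will continue throughout. Mice declining late will have brain viral RNA measured by quantitative RT-PCR. As low levels can persist in healthy survivors, delayed disease will be assigned only at loads comparable to those of sick controls. Groups with no decline will be described as durably protected through day 100.

We expect earlier treatment to protect better. Should an earlier group fare worse, we will repeat that comparison with more animals before accepting it. No outcome will be taken as grounds for delaying human prophylaxis.

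The window carried forward will end at the latest dosing day that retains a survival advantage at day 100.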